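Surely 40% isopropanol is plenty to drive DNA onto magnetic beads, a molecular biologist might think. In fact, most single strands shorter than 40 nucleotides remain dissolved and are tipped out, while more isopropanol rescues many of them. The solution determines which members of a mixture a surface will catch.

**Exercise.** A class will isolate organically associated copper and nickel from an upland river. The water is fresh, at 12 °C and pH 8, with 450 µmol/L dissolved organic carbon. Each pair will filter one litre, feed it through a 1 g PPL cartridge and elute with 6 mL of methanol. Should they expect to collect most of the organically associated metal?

**Solution.** Again a surface is offered a mixture, and whatever is too comfortable in solution will be discarded. PPL replaces the beads, pH replaces isopropanol concentration, and charged ligands replace short strands. Most ligands are charged at pH 8, so the class will lose most of its target.

Lowering the pH has a cost that the analogy doesn't show, because acid releases some bound metal. In fresh water, however, the fourfold rise in organic retention wins, and pH 2 gives about twice the copper and nickel. That advantage is gone by a salinity of about 17. For this river, add trace-metal-grade HCl until the filtrate reads pH 2, load slowly, and rinse with two cartridge volumes of 0.01 M HCl, expecting better but still partial recovery.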